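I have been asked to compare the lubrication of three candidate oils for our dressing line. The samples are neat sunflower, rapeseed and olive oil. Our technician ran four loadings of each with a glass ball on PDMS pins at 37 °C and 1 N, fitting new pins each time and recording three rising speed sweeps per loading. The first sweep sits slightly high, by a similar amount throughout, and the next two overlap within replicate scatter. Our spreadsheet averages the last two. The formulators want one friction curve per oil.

Before I use the spreadsheet, I should ask whether the first sweep holds anything about the product that the others have lost. It would if these were finished dressings. Shear and warmth progressively alter a thickened emulsion, and recipes change at different rates, so I would have to keep the first sweep and average each sweep number separately across loadings.

These samples are neat oils, though. They have no droplets to coalesce and no starch or gum structure to break down, so the liquid in sweep 3 is the same as in sweep 1. The pins were new each time, and a small initial excess shared by all the oils is what I would expect from surface conditioning. The agreement between the later sweeps shows that the contact then settled.

I will use the spreadsheet as it stands. I will drop sweep 1, average sweeps 2 and 3 within each loading, and calculate the mean and standard deviation of the four loadings at each speed. The formulators will get three curves against log speed.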